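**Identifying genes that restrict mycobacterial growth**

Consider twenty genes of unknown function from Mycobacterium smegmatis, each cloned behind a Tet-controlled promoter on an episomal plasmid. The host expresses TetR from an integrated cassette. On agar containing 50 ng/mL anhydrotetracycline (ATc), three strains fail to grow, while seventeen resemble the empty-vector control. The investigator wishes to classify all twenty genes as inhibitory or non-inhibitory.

Induction alone can undercount inhibitors, because repression may persist despite extra ATc or reduced TetR. Transformation without the repressor is more sensitive. Electroporate every construct into TetR-free cells and express its colonies per microgram as a fraction of the empty vector's. Expect inhibitors to lose around a thousandfold, whereas other constructs may lose tenfold. These guides rest on few proteins, so begin with a cutoff of 0.01 and refine it through repeats. Confirm DNA quality in uninduced TetR cells. A gene is inhibitory if either induction or repressor-free transformation is reproducibly positive.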